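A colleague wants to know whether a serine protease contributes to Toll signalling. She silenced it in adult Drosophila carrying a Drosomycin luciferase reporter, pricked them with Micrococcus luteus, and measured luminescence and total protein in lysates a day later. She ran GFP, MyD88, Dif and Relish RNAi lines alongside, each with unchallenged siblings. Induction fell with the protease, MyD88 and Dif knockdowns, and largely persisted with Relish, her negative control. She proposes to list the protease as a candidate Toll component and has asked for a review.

These readings arise when a fly detects the bacterium's peptidoglycan and a protease cascade cleaves Spätzle. Spätzle activates Toll, which signals through MyD88 to release Dif, and Dif switches on the Drosomycin promoter in the fat body. Removing a required step lowers the luminescence.

There is a similar assay in which her negative control would be unsuitable. In Spätzle-stimulated S2 cells, the Drosomycin reporter needs Relish as well as Dorsal, although the upstream Imd components tested are dispensable. Pathway membership there has to be tested with MyD88 against Imd or Kenny. Labs have had mixed results on that point, so she should check those knockdowns if she ever moves into culture.

Her measurements, however, come from adult flies, where Dif is the main Toll effector. The cell culture finding does not extend to them, and her conventional controls are appropriate. She can finish in the ordinary way.

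1. Divide luminescence by total protein to obtain R for each independent pool of flies.
2. Calculate percent activity as 100 × R(challenged knockdown) / R(challenged GFP). Use unchallenged GFP flies to mark complete loss of induction.
3. Compare each line with its unchallenged siblings to distinguish weaker induction from a shifted baseline.
4. Confirm that the RNAi lines reduce their target transcripts, including Relish, since an ineffective line would also leave the signal intact.
5. Check across replicates that MyD88 and Dif knockdowns suppress induction while Relish knockdown largely spares it, and report the protease's effect with its uncertainty.
6. Repeat with an independent RNAi line against the protease, and measure several endogenous target genes with and without infection.

Her reading stands. The protease is a reasonable candidate for a role in the Toll response, although these knockdowns do not establish its position in the cascade.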